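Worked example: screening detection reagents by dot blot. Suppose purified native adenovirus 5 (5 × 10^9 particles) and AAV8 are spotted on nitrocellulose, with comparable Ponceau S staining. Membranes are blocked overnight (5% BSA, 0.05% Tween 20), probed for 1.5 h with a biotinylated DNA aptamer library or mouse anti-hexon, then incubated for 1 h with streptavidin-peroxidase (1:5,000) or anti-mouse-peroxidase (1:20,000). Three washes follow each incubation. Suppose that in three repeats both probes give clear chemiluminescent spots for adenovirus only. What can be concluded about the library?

Your controls cover the main ways this comparison could mislead. Comparable Ponceau staining shows that the blank AAV8 spot contains a similar amount of protein, and anti-hexon confirms that adenoviral material stays on the membrane and remains accessible through blocking and washing. The blank AAV8 spot also argues against the library sticking to any concentrated patch of protein.

One possibility is that streptavidin-peroxidase produces the adenovirus spot without any DNA, since the antibody blot uses a different conjugate and does not test for this. That would require biotinylated protein, peroxidase activity or direct streptavidin binding peculiar to the adenovirus preparation. Crude cell lysates can contain enough endogenous biotin to do it, but native adenovirus is neither biotinylated nor a peroxidase, and your material is purified. A strip with the library omitted would check this cheaply, and I would expect it to be blank.

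Another possibility is attraction between DNA and positively charged protein. The exterior of adenovirus 5 is strongly acidic, so it is a poor general trap for DNA. Spotting could expose some basic core protein, but nothing here deliberately disrupts the particles, and there is no particular reason to think that this dominates. It does limit how much you can say about the mechanism, and an unrelated biotinylated DNA of similar length would show how far binding depends on sequence.

You can reasonably conclude that the library contains DNA that binds the immobilised adenovirus 5 preparation and distinguishes it from AAV8 under these conditions, detecting 5 × 10^9 particles per spot. It passes this screen and is worth taking forward. The blot does not tell you which sequences bind, how tightly they bind, whether hexon is their target, or how they will perform against other viruses or particles in solution.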